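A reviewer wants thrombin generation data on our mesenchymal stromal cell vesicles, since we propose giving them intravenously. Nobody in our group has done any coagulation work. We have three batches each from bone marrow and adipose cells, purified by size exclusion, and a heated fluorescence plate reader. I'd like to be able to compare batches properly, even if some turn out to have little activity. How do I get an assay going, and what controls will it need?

I'd use calibrated automated thrombography, with your vesicles as the trigger. Stromal cell vesicles can carry tissue factor (TF), and I'd expect more from adipose cells.

1. Buy one lot of platelet-free pooled citrated plasma, ideally collected in low-contact-activation tubes, a thrombin calibrator, fluorogenic substrate with calcium buffer, recombinant TF and phospholipids. To measure TF, add corn trypsin inhibitor at about 50 µg/mL to suppress contact activation.
2. Mix 80 µL plasma with 20 µL sample in triplicate, including phospholipid at 4 µM final so that lipid isn't limiting. Keep vesicles in HEPES saline if possible, since phosphate can precipitate calcium.
3. Warm for 10 minutes at 37°C, then add 20 µL warm substrate and calcium (about 0.42 and 16.7 mM final). Read immediately at 390/460 nm, every 20 to 30 seconds for 90 minutes, at fixed gain.
4. Test three or four threefold dilutions at matched particle counts, spanning your intended dose per mL of plasma and above.
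5. Convert fluorescence to thrombin using separate calibrator wells, correcting for substrate depletion, inner filtering and macroglobulin-bound thrombin. Report lag, peak and endogenous thrombin potential.

For controls, include buffer, unconditioned medium taken through your purification (especially if it contains platelet lysate), and a TF series from about 0.05 to 5 pM. Preincubate vesicles for 15 minutes with a TF-blocking antibody or its isotype control. Practise on the TF series first, until replicates agree within about 10 to 15%. Compare batches as TF equivalents from lag time, reporting any that match the blank as below detection.

Weak batches may beat the blank yet give late, erratic or unfinished curves, because the plasma's tissue factor pathway inhibitor (TFPI) damps them. If so, preincubate the plasma, including that for calibrators, with inhibitory anti-TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Omit corn trypsin inhibitor and phospholipid to capture total activity, check that blanks stay flat, and rank all six by peak. Keep the unblocked results for the safety argument, since blocking removes a natural brake.

A factor Xa generation assay can also rank weak batches by TF. Run each batch with 1 pM TF and no added lipid too, with and without lactadherin, to measure phospholipid activity separately.

If this is a one-off, a hospital haemostasis lab may be quicker than setting it up yourselves.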